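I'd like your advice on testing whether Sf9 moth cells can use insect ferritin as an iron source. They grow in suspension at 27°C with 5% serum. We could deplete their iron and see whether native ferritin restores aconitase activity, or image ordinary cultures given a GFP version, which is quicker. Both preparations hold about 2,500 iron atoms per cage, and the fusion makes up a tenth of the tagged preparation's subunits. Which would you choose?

The quicker route infers the movement of a payload from a few beacons on its shell. The more each shell holds, the fewer beacons accompany a given supply, until an ample supply gives no measurable light. With 24 subunits per cage, you have about one GFP per thousand iron atoms, so you might call the cells nonusers while ferritin feeds them.

Fruit fly prothoracic glands can stay dark with tagged ferritin despite apparently obtaining iron from ferritin. Sparse labelling may be responsible, or GFP may obstruct uptake. I can't say that Sf9 cells will behave likewise, but it is reason to choose restoration of aconitase, an enzyme that needs iron.

Chelate gently enough to preserve uptake of an endocytic tracer, then wash and move the cells to low-iron, serum-free medium, since serum brings transferrin. Compare native loaded ferritin against empty cages, heat-denatured ferritin, equivalent ferric ammonium citrate and no addition. Count ferritin as a likely source if intact loaded cages restore activity better than all four.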